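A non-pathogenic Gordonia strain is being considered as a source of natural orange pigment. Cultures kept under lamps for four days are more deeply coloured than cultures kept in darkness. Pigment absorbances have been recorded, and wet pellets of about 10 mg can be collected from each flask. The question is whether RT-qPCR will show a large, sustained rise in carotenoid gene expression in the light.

A transcript is counted only if it escapes the cell and survives purification. Therefore, P(usable RNA) = P(release) × P(intact recovery, given release).

Steel beads can breach Gordonia's waxy envelope but lower the second factor, probably by shearing. Brief, dilute lysozyme leaves the first factor low. Concentrated lysozyme keeps both high, so digest each pellet in 100 µL at 40 mg/mL, without detergent, for one hour at 37 °C. Recovery also depends on purification: TRIzol tends to fail after this digestion, whereas a silica column kit nearly always delivers intact RNA. Evidence is limited, so confirm distinct ribosomal bands on a gel.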